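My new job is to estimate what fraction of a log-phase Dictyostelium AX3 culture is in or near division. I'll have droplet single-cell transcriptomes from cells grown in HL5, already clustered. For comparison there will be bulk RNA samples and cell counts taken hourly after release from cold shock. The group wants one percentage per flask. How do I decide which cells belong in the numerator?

The percentage depends mostly on which hours I let define a dividing cell. The first division, within 2–3 h of release, is tempting because it is the most synchronous. But growth markers are enriched for genes peaking around 3 h, when most ribosomal protein genes peak too, so I could end up counting growing cells. Cytokinesis markers from unsynchronized cultures match 5–7 h, leading into the second division near 8 h.

First I'll plot known mitotic genes, ribosomal protein genes and my cluster markers over the whole series, with division counts alongside. I expect few cytokinesis markers to rise early, but that expectation has just one time course and no numbers behind it. If they rise similarly before both divisions, I can use the first run-up too.

Next I'll assign each gene its peak hour and test every cluster against every hour. With N genes in both datasets, K in the hour's bin, n cluster markers and k overlapping, the hypergeometric p-value in R is phyper(k-1, K, N-K, n, lower.tail=FALSE). I want mitosis or cytokinesis annotations in the 5–7 h match and translation annotations in the 3 h match.

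If cluster boundaries are blurry and the plot favors the later window, I'll try scoring cells on genes significantly higher at 5–7 h than at 3 h, excluding 0–2 h. That might cost me real M/S genes, since the 1 h bin is also enriched for replication and chromosome segregation.

I can't assume that score is accurate, so both it and the cluster labels need checking against cells staged with a PCNA reporter and time since division.

Provided those checks hold, I'll divide the cells matching 5–7 h by all cells passing quality control in each flask. I'll report that as the inferred late-G2/M/S fraction, since it covers more than mitosis itself.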